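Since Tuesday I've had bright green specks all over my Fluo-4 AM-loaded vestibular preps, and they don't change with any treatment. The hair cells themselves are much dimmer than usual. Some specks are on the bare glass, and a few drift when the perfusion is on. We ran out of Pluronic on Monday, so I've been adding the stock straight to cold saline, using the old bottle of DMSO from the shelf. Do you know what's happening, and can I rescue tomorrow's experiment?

Those specks are almost certainly precipitated dye, and tomorrow should be rescuable. Fluo-4 AM dissolves poorly in water, so without Pluronic it clumps in cold saline and little reaches the hair cells. Old DMSO absorbs moisture, which worsens solubility and hydrolyses the ester.

Discard that stock and dissolve a fresh aliquot to 1 to 2 mM in anhydrous DMSO, letting the vial warm before opening. Borrow some 20% Pluronic F-127, which any calcium imaging lab should have. Mix it with an equal volume of stock first, then vortex into room temperature saline at your usual dye concentration, keeping Pluronic around 0.02 to 0.05%. Use it promptly, and wash the tissue for 20 minutes afterwards.

If you can't find Pluronic, use fresh DMSO, add the stock to warm saline while vortexing, sonicate briefly and spin down any particles. Loading may be weaker, but adding extra dye will mostly make more specks.

Today, clean the chamber and flush the lines, then compare drops of the old and new loading solutions on clean coverslips. Specks only in the old mix confirm the diagnosis. If saline alone has them, replace and filter it. Load a spare prep if you can, and treat the recordings since Tuesday as suspect.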